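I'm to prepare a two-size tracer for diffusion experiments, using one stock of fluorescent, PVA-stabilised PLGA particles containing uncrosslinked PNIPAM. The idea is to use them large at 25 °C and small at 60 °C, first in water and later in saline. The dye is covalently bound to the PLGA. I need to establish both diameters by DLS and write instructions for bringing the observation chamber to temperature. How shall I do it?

Dye leaching out would be the standard worry with a tracer, but ours is chemically attached. I'm more interested in the fact that I'll take a material through a transition in one vessel and assume that it comes out the same in another. Whatever reassembles during such a change can keep a lasting record of how fast it happened. The likely reason is that a sudden change seeds many small pieces, which then fail to merge.

Here the change comes near 32–35 °C, and a small cuvette could pass through it much sooner than a bulky chamber. The particles might halve in the cuvette yet stay close to their cold size in the chamber. We would then attribute their sluggish diffusion to the surroundings. Leaving the chamber to settle is unlikely to rescue us, since hot sizes in water can hold for a day.

The small diameter therefore has to be defined by a heating rate that both vessels can achieve. I'll jump directly from 25 to 60 °C, aiming for at least 10 °C/min and checking with a probe in the liquid. For DLS I'll use the working concentration, wait about 30 seconds and take five readings, over three cycles. A separate stepped run will tell me where the transition lies.

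Saline needs its own calibration. These blends are untested in it, and hot PNIPAM in salt can aggregate for hours. I'll read promptly beside a water control, follow the size for as long as an experiment lasts, and label every diameter with rate, medium and time since heating.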